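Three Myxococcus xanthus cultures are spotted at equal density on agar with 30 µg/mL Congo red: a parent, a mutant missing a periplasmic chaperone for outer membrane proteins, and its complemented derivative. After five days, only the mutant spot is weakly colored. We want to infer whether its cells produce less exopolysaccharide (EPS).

Color arises roughly as follows:

Bound dye ∝ number of cells × EPS per cell.

Color therefore tracks EPS per cell only when final cell numbers are similar. Those numbers depend on inoculum, survival and subsequent growth. We fixed the inoculum, but routine Congo red doses can reduce the other two in envelope mutants. Complementation restores whichever factor fell, so it cannot separate them.

We must measure survival directly. For N viable cells per mL, triplicate tenfold dilution series estimate N on plain agar and N × E on dye. Thus:

Plating efficiency E = titer with dye / titer without dye.

Fold sensitivity = E(parent) / E(mutant).

A value well above one makes the color ambiguous. Dividing color by E cannot correct it, because survivors go on multiplying.

We therefore need staining at comparable growth. Use separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, including an EPS-deficient control. Weak signals on both support reduced EPS. Normal signals with low E indicate Congo red sensitivity, although these qualitative stains cannot exclude a modest EPS change.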